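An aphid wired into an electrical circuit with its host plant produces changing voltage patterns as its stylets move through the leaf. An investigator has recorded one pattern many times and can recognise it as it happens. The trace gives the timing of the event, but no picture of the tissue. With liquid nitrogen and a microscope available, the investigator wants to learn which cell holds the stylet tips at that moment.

A waveform can be tied to a cell only if the stylets stay where they produced it. Freezing must therefore arrive without force, yet nitrogen poured onto an aphid tends to sweep it off and extract them. A thin leaf conducts heat while blocking the stream. It follows that you should hang the aphid beneath the leaf and pour on the upper face while recording. Even so, only a third to a half of attempts retain stylets, so N samples require at least 2N to 3N freezes. The benefit is known from experience rather than measurement, so run a pilot.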